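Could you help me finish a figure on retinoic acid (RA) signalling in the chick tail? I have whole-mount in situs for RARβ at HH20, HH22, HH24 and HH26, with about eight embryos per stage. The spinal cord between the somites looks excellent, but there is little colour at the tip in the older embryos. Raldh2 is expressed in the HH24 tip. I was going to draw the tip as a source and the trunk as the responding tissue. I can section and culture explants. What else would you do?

Hold off on that drawing, and stain for Crabp2 first. RARβ underreports signalling in the late tailbud, so your pale tips may well be responding. Your excellent spinal cord staining cannot tell you how sensitive that gene is in another tissue. Crabp2 has DR1/DR2 response elements instead of DR5, which may be why it works better here, though the mechanism is unsettled.

1. Transcribe an antisense probe covering the Crabp2 coding region, roughly 414 bases, plus short flanks. Check that your clone is not Crabp1.

2. Repeat your stage series with it. Stain matched siblings for Raldh2 and Cyp26a to show where RA is made and destroyed, and keep RARβ as a comparison panel.

3. Cut transverse sections and both medial and lateral sagittal ones. Give separate scores to the mesoderm progenitors, the neural part of the chordoneural hinge and its notochord part.

4. Check the progression. At HH20 and HH22, expect stained progenitors and an unstained hinge. At HH24, expect signal in the neural hinge and the most medial progenitors, with the distal notochord spared. At HH26, look for a few positive distal notochord cells.

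5. Test RA dependence in the tailbud itself, which is the step your figure most relies on. Culture matched HH19-22 tailbuds for 24 hours in RAR and RXR antagonists (5 µM), disulfiram (1-10 µM) or vehicle. Both treatments should weaken Crabp2. Use several explants per group, since about a quarter may show no clear reduction with antagonists.

6. Include a group given 100 nM all-trans RA, and develop every group together. Staining should increase, although that alone would not show that normal expression requires RA.

Draw the responding domain where Crabp2 is present and falls under blockade. The supporting evidence is qualitative and rests on small samples, so show your own controls. Avoid labelling the shading as RA concentration, and remember that Crabp2 could have blind spots too.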